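A molecule can be abundant and still escape detection if the site used to recognise it is covered. Serum is rich in the immune protein C1r, yet some small antibodies that grip purified C1r find almost none there. A calcium-dependent complex with partner proteins probably hides their sites. Removing calcium with EDTA breaks up the complex and brings out the signal. In any binding assay, then, a blank can mean either absent or unreachable.

**Exercise**

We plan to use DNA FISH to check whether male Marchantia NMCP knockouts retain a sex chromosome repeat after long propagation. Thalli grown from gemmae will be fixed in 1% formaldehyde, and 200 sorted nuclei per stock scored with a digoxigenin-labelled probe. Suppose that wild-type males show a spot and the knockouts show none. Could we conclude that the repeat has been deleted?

**Solution**

The inference treats no binding as no target, although the samples differ in organisation and may expose their sites unequally. The repeat corresponds to C1r, the probe to the antibodies, and crosslinked mutant chromatin, probably, to the concealing complex. Wild type, like purified C1r, proves only that the reagent works. We might discard sound stocks for a deletion that they don't have.

The conclusion is therefore unsafe. Without the lamin-like protein NMCP, even this high-copy repeat can disappear under fixation that suits wild type, by a mechanism still untested.

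Chelation won't undo covalent crosslinks, so our remedy has to come earlier, at fixation. Probe chromosome spreads fixed in 3:1 ethanol and acetic acid, where a signal would exclude loss of the repeat. For sorted nuclei, start again with both genotypes in 0.1% formaldehyde (125 µL of 16% stock in 20 mL), and record the fraction of intact nuclei showing signal in each.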